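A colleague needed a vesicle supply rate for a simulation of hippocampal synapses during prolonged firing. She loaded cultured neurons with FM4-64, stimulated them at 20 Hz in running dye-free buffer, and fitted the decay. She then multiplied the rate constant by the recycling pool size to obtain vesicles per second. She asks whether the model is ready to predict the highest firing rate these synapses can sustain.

The prediction should wait, because its input may be too low. Buffer flow does not ensure that FM4-64 leaves fused membrane before retrieval. Retaining half the dye would roughly halve her supply estimate, making the simulated synapses fail too readily.

She should remeasure with the β-cyclodextrin scavenger Captisol or Advasep-7, near 1 mM, perfused from the wash through every train. Since experience varies among laboratories, she should confirm that faster-dissociating FM2-10, also with scavenger, gives no quicker decay, and improve clearance if it does. Only then should the rate enter her model.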